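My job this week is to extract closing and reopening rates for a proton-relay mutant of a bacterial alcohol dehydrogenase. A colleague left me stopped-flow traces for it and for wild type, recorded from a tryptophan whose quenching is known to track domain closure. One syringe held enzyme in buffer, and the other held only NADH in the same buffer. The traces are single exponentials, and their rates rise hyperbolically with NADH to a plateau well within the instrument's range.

A relay mutant makes me ask what else could set that plateau. The trouble comes when closure is pulled forward by a trapping ligand such as pyrazole, which must deprotonate after binding. The mutation can slow that first-order step, extra trap cannot speed it up, and chemically different traps are then needed to separate it from closure.

Here the second syringe held only NADH. There is no trap and no ternary complex, so no trap chemistry can be limiting, and the signal follows the motion itself. I can use the ordinary two-step analysis, E + A ⇌ EA ⇌ FA, where A is NADH and F is the closed enzyme.

First, I'll confirm that NADH was in roughly tenfold or greater excess over sites, using concentrations after mixing. I'll average replicate shots, fit an exponential to each average and inspect the residuals. NADH absorbs where tryptophan emits, so I'll correct for that attenuation before using any amplitudes.

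Second, I'll fit the rates to k_obs = k_open + k_close[A]/(K_1 + [A]), where K_1 is the dissociation constant of the initial complex. This treats the first binding step as a rapid equilibrium. The intercept gives reopening, and the plateau gives the sum of closing and reopening, so I need to subtract the intercept to get k_close. If the intercept is indistinguishable from zero, I'll report only an upper bound for k_open.

Third, I'll calculate the overall dissociation constant, K_d = K_1·k_open/(k_open + k_close), and compare it with an equilibrium titration as a routine check on the model.

Finally, I'll put wild type through the same fits and report both sets of constants with their uncertainties, specifying that they describe the NADH complex. If the mutant's k_close is lower, I'll read that as slower closure.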